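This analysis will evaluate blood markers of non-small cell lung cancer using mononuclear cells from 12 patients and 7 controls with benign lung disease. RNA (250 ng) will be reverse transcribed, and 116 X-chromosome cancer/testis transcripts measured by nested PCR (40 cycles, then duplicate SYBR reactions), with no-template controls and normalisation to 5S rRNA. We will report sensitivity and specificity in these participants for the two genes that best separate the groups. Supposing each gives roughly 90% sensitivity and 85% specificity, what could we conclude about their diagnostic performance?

Let's turn the percentages into people: we have about 11 of 12 patients and 6 of 7 controls classified correctly. How often would a useless gene manage that? There are 50,388 ways to place seven controls among 19 ranks, and 85 put at least 11 patients in the top 12. That is about 1 in 600 per gene. Across 116 independent, measurable genes, we get roughly a 20% chance of one such winner, or 30% if either direction counts.

Two winners from pure noise are less likely, roughly 2 to 6%, so there may be real signal. But selection also promotes mediocre markers. A gene with true sensitivity of 75% and specificity of 70% reaches our result about 5% of the time at a fixed cutoff, and more often when we tune the cutoff.

The assay can supply that random variation. Our 250 ng represents roughly 200,000 cells, so rare transcripts may enter a reaction as a few copies or none. Forty cycles offer up to a trillionfold amplification, enough to approach plateau and turn sampling luck into large apparent differences that 5S normalisation cannot repair.

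We could conclude only that these are two candidates worth testing. The figures describe the samples used to choose them, and performance in new people will probably be lower, possibly much lower. We should fix the genes and cutoffs, check that the first PCR remains quantitative, and test an independent cohort. Any interim cross-validation must repeat gene selection within every fold.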